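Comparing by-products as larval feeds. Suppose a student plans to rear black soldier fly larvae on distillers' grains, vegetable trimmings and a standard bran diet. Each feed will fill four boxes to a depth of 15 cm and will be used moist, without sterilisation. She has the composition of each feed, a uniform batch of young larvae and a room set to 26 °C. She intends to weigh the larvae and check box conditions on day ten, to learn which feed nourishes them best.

Measure the core temperature of every box at least once a day, beginning at setup. Bulk feeds produce heat on their own timetables, so boxes sharing a room can differ by more than 20 °C and then agree on day ten. Excess heat can make a good feed look poor, while mild warmth can flatter one. A harvest check cannot exclude either.

At each visit, also record pH, edge temperature, larval position and a sample weight. Express growth in percent per day as 100 × ln(later weight / earlier weight) / days elapsed. Plot these records together, compare the size, timing and duration of the peaks, and see whether growth falters around them. Count survivors at harvest.

Similar curves throughout support a nutritional interpretation. Different curves mean that the ranking reflects each feed together with the environment it produced. The share due to heat is poorly known and must be tested by running each diet cooled and uncooled, with ration, moisture and density unchanged. Heat is implicated if the cooled curves coincide and the weight differences shrink.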